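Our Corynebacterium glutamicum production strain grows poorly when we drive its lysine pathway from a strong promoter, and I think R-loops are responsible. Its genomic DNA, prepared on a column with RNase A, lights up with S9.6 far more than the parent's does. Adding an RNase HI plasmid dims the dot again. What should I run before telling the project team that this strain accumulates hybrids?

Run paired digests on all three strains. Treat two equal portions of each DNA with RNase III, adding RNase H to just one, then repurify and blot them together. For each strain, count only the intensity lost by adding RNase H. The doubly treated dot should be close to empty.

You need this because RNase A can spare double-stranded RNA, which S9.6 also detects. That RNA can be most plentiful in an R-loop-prone strain and drop with your plasmid, mimicking the result you hoped for. Tell the team if the increase holds after this correction.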